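A microbiologist would naturally assume that labelling two strains identically makes their comparison fair. Yet inducing fluorescence with arabinose can, by an unknown route, curb the spread of Pseudomonas within host cells. Secretion-deficient mutants stay confined anyway, so the gap narrows.

Likewise, antibody used to mark endothelial secretion holds cargo at the cell surface. It has little effect on fusion between granules until actin is also disrupted, when such fusion rises sharply. In each case, a common label affects the groups unequally.

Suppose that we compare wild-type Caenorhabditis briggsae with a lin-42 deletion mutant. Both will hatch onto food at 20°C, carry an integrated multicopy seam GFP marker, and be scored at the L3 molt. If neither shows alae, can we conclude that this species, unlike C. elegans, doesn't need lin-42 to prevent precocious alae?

Both strains bear a label in the cells being judged, where it could change one strain's behaviour alone. The wild type, like the confined bacteria, has nothing to lose, while the mutant could lose its phenotype and suggest a false evolutionary difference.

In C. elegans lin-42 nulls, scm::gfp almost erases precocious alae, although an elt-5 reporter leaves them intact. For C. briggsae this is only a suspicion, so test the particular marker before concluding anything.

1. Obtain the mutant without the marker.
2. Grow marked and unmarked mutants together, following molts to validate staging.
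3. Score about 20 of each by DIC for absent, partial or complete alae, which should reveal gross suppression.
4. Base the species comparison on the unmarked animals.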